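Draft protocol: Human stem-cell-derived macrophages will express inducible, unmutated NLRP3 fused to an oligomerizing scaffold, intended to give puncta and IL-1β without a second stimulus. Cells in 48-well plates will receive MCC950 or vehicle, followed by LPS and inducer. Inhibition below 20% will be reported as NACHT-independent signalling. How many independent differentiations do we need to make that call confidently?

Comments: The call rests on one drug failing against an artificially assembled target. Such assembly may disfavour the resting structure that a drug stabilises, and replication cannot remove that bias.

Your scaffold could leave MCC950 unable to restrain a fully functional NACHT domain, so more differentiations would only tighten the interval around a misleading number.

Mouse NLRP3 clustered into trigger-free activity can resist MCC950, even when unmutated and dosed before expression, probably because its closed conformation loosens. It still responds to other inhibitors, so resistance doesn't establish a bypass. Whether human cells behave likewise is unknown, so settle that before fixing the sample size.

1. Pilot MCC950 at 0.1–10 µM beside RRx-001 at 0.1–0.5 µM and CY-09 at 1.5–6 µM, adjusting these mouse ranges as needed.
2. Verify MCC950 on nigericin-stimulated wild-type cells, and reject any panel dose that inhibits a trimerized pyrin domain.
3. Test a Walker A mutant of the fusion. Suspect a bypass only if activity survives both the panel and the loss of ATP binding.
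4. Calculate replicates from the variation between differentiations in those comparisons.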